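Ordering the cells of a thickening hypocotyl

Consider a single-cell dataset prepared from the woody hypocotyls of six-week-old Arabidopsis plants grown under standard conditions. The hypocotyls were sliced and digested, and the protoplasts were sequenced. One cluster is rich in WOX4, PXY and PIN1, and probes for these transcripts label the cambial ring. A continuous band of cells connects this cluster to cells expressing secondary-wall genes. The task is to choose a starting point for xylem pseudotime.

Start at the WOX4/PXY/PIN1 cluster. This choice can fail in debarked stems of trees such as poplar, where most initials leave with the bark and differentiating rays express the same genes. There, endpoints must first be identified against microdissected reference transcriptomes. Normally grown Arabidopsis has no rays, however, so the usual interpretation stands. Set the root, compute pseudotime, and confirm that meristem expression falls as wall expression rises. Laboratories report mixed results on the ray confusion, so check for it directly if you later work with a ray-bearing species.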